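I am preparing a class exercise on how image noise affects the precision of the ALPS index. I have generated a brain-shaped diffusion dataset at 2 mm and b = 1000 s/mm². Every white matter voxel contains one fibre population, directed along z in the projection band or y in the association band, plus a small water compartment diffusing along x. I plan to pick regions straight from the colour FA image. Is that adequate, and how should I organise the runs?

The customary approach is to sample solid blue and solid green, and its weakness in human scans is that those colours can conceal a minority of fibres travelling along x. Such fibres make the index too high, which is the reason for steering around voxels with a middle-to-smallest eigenvalue ratio above roughly 1.8.

You built each voxel with just one fibre population, so that cannot happen in your data. The excess diffusion along x comes from the water compartment you mean to measure. Screening on the eigenvalue ratio could only reject that signal or trim the noise you are studying. Go ahead with your plan.

1. Fit tensors to the noise-free dataset and display its colour FA image.
2. Take a slice at the level of the ventricle bodies where both bands are wide. Mark a 2 × 2 voxel square within each, on the left and the right, staying off the boundaries.
3. Save those coordinates for every run, so that your own choices add no variation.
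4. Add the Dxx means from the projection and association squares, and divide by the sum of projection Dyy and association Dzz. Average the hemispheres. This is your reference value.
5. Add independent Gaussian noise to the real and imaginary signal channels and take the magnitude. Make several hundred copies at each signal-to-noise ratio, defined on the b = 0 image.
6. Refit every copy with identical settings and extract the index from the saved squares.
7. Plot the standard deviation against signal-to-noise ratio to show precision. Plot the mean departure from the reference separately to show bias.

To test your code, switch off the water compartment. With axially symmetric fibres and no noise, the index should equal 1. Tell the class that these curves describe noise alone, and that living brains also vary in anatomy.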